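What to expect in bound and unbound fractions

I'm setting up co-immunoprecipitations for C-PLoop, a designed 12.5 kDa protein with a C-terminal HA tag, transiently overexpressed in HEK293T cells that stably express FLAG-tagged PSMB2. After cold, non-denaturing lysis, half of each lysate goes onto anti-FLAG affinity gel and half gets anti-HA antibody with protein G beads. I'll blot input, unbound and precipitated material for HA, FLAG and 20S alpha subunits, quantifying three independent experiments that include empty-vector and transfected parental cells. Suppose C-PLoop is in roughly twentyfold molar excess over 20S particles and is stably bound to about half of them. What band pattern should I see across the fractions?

I'll count this out using 100 proteasomes and 2,000 C-PLoop molecules. Fifty particles are occupied, so only 2.5% of C-PLoop is bound, or 5% if each carries two copies. The reciprocal pulldowns should therefore look very different.

My first concern is capacity, because free C-PLoop competes for anti-HA. Capturing only a fifth of the HA would recover about a tenth of the proteasomes, so I would read their depletion against HA depletion. Unincorporated FLAG-PSMB2 or untagged particles could also make FLAG and alpha recoveries differ, so I would use alpha as the better guide to particles. Neither issue reverses the pattern.

Antibody light chain, near 25 kDa, could overlap PSMB2 and the alpha subunits. The controls will reveal that, and directly conjugated primaries would avoid it.

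With efficient anti-FLAG capture, I expect strong FLAG and alpha bands in the precipitate and corresponding depletion from the unbound fraction. HA should co-precipitate, but at only a few percent of input at most, leaving unbound HA looking unchanged. With efficient anti-HA capture, I expect strong precipitated HA and little unbound HA, while alpha and assembled FLAG-PSMB2 split roughly equally between precipitate and unbound, after correcting for loading. Inputs should show all three signals. Empty-vector cells should give FLAG and alpha without HA on anti-FLAG, and nothing specific on anti-HA. Transfected parental cells should give nothing specific on anti-FLAG, but HA and endogenous alpha subunits, without FLAG, on anti-HA.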